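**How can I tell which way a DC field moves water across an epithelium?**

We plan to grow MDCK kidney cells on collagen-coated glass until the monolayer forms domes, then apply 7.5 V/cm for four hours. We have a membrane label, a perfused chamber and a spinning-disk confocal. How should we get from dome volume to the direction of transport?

**Best answer**

Your stimulus reaches both the compartment you measure and the living material that seals it. Volume reports pumping only while that seal holds. If the stimulus also disturbs the seal, you record the sum of two effects, and the unwanted one may be larger in every replicate.

Here the seal is the dome's rim, and the monolayer it belongs to crawls in a DC field. This migration, called electrotaxis, probably makes the rim fail. Expect deflation, which looks like basal-to-apical transport because the basal surface faces inward.

Yet these domes inflate when migration is stalled: the field appears to fill a lumen whichever surface lines it. So stop the sheet before interpreting volume. Titrate the PI3K inhibitor LY294002 on flat monolayers until velocity along the field is near zero. Start around 25 µM, since 50 µM can reverse migration. Preincubate for an hour, keep the drug in the perfusate, and run field and sham with and without it. Image the surrounding cells too, and set a speed cutoff from sham motion, blind to volume. Infer direction only from domes whose surroundings pass that cutoff, compared with drug-treated shams.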